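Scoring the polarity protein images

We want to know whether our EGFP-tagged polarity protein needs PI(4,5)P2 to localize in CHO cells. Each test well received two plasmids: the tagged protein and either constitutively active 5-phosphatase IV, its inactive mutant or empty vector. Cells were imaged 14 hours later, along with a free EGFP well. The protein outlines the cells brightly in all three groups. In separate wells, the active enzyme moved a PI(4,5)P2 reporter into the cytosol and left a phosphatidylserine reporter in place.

Compare the active enzyme with its controls as planned, and take the result at face value. Extra baseline checks are needed when a rapamycin experiment uses Lyn11-FRB, because that anchor can reduce membrane localization in both enzyme groups and normalization then hides the reduction. These wells received only the protein and an enzyme or empty vector, so there is no anchor to interfere.

1. Select cells within the same range of EGFP expression in every group. Unequal expression can change the proportion at the membrane regardless of lipid levels. Hide the group labels so that appearance does not guide selection.

2. Subtract background and measure mean membrane intensity, M, and mean cytosolic intensity, C. Draw regions by the same rule throughout, since their placement affects both values.

3. Compute L = 100 × M/(M + C) for each cell. Do this for free EGFP too, because even a soluble protein contributes some signal at the cell edge.

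4. Score the reporter wells in the same way. Release of the PI(4,5)P2 reporter documents that the enzyme worked, and retention of the phosphatidylserine reporter argues against a general loss of anionic lipid.

5. Compare L among active enzyme, inactive enzyme and empty vector, treating independent transfections as replicates. The inactive mutant isolates the effect of catalysis, while empty vector shows the protein's normal distribution.

6. If the three groups agree and lie well above free EGFP, report that localization withstands PI(4,5)P2 depletion under these conditions. Include the confidence interval so that readers can see how small a change could have been missed.

7. If measurement reveals a decrease only with active enzyme, report support for lipid dependence. Fourteen hours allows effects on recruitment, assembly and other cell processes, so a claim of direct binding would require a vesicle assay.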